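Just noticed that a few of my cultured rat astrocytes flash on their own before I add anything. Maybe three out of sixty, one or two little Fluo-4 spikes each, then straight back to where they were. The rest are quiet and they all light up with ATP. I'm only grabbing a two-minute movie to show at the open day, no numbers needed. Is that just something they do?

Yes, that's just something they do. Cultured astrocytes commonly produce spontaneous calcium transients, largely by releasing it from internal stores. A few cells spiking and returning to baseline, with the whole field responding to ATP, is what you'd expect from a healthy culture.

For the movie, take one or two frames a second, record about thirty seconds of rest, then add the ATP gently and let the response play out. Keep the light low and fix the display range so that automatic contrast doesn't flatten the flash. Played at ten times speed, it makes a nice twelve-second loop.

If you catch a spontaneous flicker, leave it in. Visitors may enjoy trying to spot one before the whole field lights up.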